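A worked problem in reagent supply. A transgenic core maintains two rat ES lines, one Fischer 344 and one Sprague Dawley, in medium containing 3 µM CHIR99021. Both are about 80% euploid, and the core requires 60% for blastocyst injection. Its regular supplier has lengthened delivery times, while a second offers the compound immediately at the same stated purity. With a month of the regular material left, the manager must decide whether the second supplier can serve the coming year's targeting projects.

The decision requires karyotypes from cells grown in each product. Equal purity figures say nothing about what the impurities are, and an unsuitable CHIR99021 can at least double aneuploidy in about a week of apparently normal growth. For these lines, doubling would use up the entire allowance above the injection threshold. Evidence on how often this happens is scant, so the core must test its own purchase.

1. The manager holds all working cultures on the regular product and reserves some for controls. She also fixes the largest acceptable drop in advance, say 20 percentage points.
2. She thaws one karyotyped vial of each line and divides it between media that are identical except for the CHIR99021 supplier.
3. She passages all four cultures at least three times, at intervals of about two days.
4. A colleague who does not know the treatments scores about 55 G-banded metaphases per culture, enough to detect a 25-point drop about four times in five. All chromosomes are examined and changes recorded, because the one most affected can vary between lines.
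5. For each line she finds d = p_old − p_new and the margin M = 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new], with p the euploid fraction and n the number scored. If both fractions were 0.80, M would be about 0.15.
6. She changes supplier only if p_new is at least 0.60 and d + M is below 0.20. If the interval leaves the answer open, more metaphases are scored. If the product fails, she discards the exposed cultures and accepts the slower deliveries.
7. She files supplier and lot with each result, and has every clone karyotyped again before injection.

The year's clone numbers should come from these new counts, since the historical 80% describes only cells grown in the regular product. Repeating the exercise for later lots is a sensible precaution, although the need has not been demonstrated.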